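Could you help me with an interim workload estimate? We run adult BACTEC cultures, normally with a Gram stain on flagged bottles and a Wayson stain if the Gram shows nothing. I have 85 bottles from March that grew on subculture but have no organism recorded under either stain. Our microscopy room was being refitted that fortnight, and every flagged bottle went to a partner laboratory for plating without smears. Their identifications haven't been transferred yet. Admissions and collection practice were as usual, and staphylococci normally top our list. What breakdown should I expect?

Most people would start by applying the laboratory's ordinary isolate proportions to the 85 bottles, and here that is the right approach.

It would mislead if these bottles had been stained twice and nothing had been seen. Staining picks out nearly all staphylococci, while yeasts escape much more often, so the leftovers can be rich in Candida albicans even where it is uncommon overall. Your bottles, however, were never smeared. They entered this set because of the date they flagged, and visibility under the microscope played no part.

Take the past year's flagged, growth-positive adult bottles, leaving out quality control samples. Work out the fraction containing each organism group and multiply it by 85. Count by bottle throughout, so that the baseline matches what you are forecasting. Expect staphylococci to lead, with yeasts at their normal share.

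Label the figures as provisional, since small groups fluctuate over a fortnight and one patient can contribute several bottles. Replace them with the actual identifications when those arrive.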